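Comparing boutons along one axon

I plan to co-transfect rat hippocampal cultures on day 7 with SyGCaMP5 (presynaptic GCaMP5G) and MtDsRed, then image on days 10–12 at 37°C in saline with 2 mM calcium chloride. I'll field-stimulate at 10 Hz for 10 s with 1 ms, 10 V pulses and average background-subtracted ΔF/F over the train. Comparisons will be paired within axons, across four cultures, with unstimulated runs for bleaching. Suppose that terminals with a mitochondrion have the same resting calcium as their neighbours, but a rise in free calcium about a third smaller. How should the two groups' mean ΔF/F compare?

The main thing to check is whether 100 action potentials push GCaMP5G near its ceiling, since that would compress the difference. Its half-saturation is roughly 0.45 µM, with a Hill coefficient around 2.5. At 37°C, bouton calcium clears over tens to a few hundred milliseconds, comparable to your 100 ms stimulus interval. It therefore approaches a plateau, plausibly a few hundred nanomolar above rest, instead of accumulating throughout the train.

As a rough calculation from a resting level of 70 nM, rises of 300 and 200 nM activate about 37% and 21% of the indicator, making the smaller response about 45% lower. Rises of 600 and 400 nM still give a gap of about 30%. Nearly erasing it would take sustained levels above roughly 1 µM in both groups, which is unlikely at 10 Hz in 2 mM calcium. Equal resting calcium also means that dividing by baseline cancels differences in indicator amount.

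You should see a clearly lower mean ΔF/F in terminals with a mitochondrion, roughly 30–50% below their neighbours. The indicator is nonlinear, so the percentage need not match the calcium difference exactly, but your design should recover the ordering.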